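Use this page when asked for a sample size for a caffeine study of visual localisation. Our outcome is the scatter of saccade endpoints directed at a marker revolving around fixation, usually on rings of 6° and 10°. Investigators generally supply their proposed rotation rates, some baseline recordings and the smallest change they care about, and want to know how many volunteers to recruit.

1. Check baseline gain (amplitude divided by radius) first. Even readily trackable markers can produce short, scattered saccades, so you could otherwise power a study of motor error.

2. Fix a minimum gain. Choosing 0.85 permits roughly 20°/s, as distance travelled per second seems to matter more than turns.

3. Cap rotation at 20/(2πR), because larger rings carry the marker faster. Our rings allow 0.53 and 0.32 rev/s, respectively.

4. Confirm gain on both rings, short saccades included, because these limits are provisional. Calculate sample size using variability at the confirmed speeds.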